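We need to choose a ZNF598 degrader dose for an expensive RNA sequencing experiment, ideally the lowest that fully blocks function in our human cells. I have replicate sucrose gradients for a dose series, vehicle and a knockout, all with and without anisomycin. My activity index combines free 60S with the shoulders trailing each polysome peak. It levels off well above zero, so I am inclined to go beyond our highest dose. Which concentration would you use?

Rescore before raising the dose, because your plateau may already represent complete inhibition. Those shoulders are halfmers, which anisomycin induces even in knockouts. Leave them out and follow what ZNF598 loss suppresses, namely polysome loss and gains in both 60S and 80S.

For each pool's fraction of ribosomal absorbance, take Δ as anisomycin minus unstressed. Compute 100 × (Δvehicle − Δdose)/(Δvehicle − Δknockout), and average the pools that clearly distinguish your controls. Choose the lowest dose that reproducibly approaches 100%. This score is unvalidated for acute degradation, so confirm depletion by immunoblot.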